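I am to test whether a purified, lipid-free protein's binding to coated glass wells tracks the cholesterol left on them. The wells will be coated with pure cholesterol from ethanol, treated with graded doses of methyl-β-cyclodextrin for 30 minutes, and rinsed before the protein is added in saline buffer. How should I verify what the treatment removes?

I would be crediting one substance with an extractant's whole effect, which exaggerates its role if related substances leave too. In cells, mild cyclodextrin can lower phosphatidylcholine and sphingolipid shares and displace membrane proteins, even with steady bulk cholesterol and successful add-back. Reports conflict, so with cells I would check several lipid classes.

That problem requires another lipid to extract, however. My coating contains only cholesterol, and neither protein nor buffer brings any more lipid. An ordinary cholesterol assay therefore accounts for everything removed. I'll dissolve the remaining film from companion vehicle and treated wells, measure it against cholesterol standards, and plot binding, less the bare-glass background, against cholesterol per well.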